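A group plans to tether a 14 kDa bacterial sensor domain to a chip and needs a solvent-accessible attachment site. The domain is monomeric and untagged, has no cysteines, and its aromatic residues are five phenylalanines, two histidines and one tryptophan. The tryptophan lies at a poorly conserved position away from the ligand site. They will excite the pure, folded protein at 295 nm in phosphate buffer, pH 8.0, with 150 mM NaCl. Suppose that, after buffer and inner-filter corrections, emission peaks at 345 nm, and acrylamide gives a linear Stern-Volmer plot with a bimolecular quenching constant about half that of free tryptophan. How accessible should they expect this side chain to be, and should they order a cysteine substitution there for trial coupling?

With one tryptophan, no tyrosine and excitation at 295 nm, the fluorescence can be assigned to a single side chain. Phenylalanine and histidine absorb negligibly there, and the corrections deal with the buffer background and acrylamide's absorption of the exciting light.

An emission maximum of 345 nm indicates a polar environment, close to the roughly 350 to 355 nm of free tryptophan in water. A buried residue beside charged groups or trapped water can also emit at long wavelengths, so the peak alone would not settle accessibility.

The quenching supplies that missing evidence. Attaching an indole to a protein slows its diffusion and blocks some directions of approach, so even a well-exposed residue should be quenched more slowly than free tryptophan. Half the free value is therefore high. Acrylamide can reach buried residues through protein motions, but would usually do so far more slowly. Because this is a bimolecular constant, lifetime differences, including any quenching by the mostly neutral histidines, are already accounted for. The linear plot also gives no hint of substantial acrylamide binding or differently accessible populations.

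Unfolding could produce similar readings, but the protein is stated to be folded, and as a monomer it has no subunit interface to obscure the site. A surface tryptophan can still contribute to packing, and a cysteine is shorter, so its sulfur need not be exactly as exposed as the ring. Poor conservation and distance from the ligand site make these ordinary risks for a trial mutant. With no other cysteines, thiol coupling should also be specific.

They should expect a largely solvent-exposed side chain and order the cysteine substitution without further accessibility measurements. In the trial, they should keep the thiol reduced until coupling and confirm that the tethered domain still binds its ligand. I am confident about the tryptophan's exposure, and reasonably confident that its replacement will provide a working attachment site.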